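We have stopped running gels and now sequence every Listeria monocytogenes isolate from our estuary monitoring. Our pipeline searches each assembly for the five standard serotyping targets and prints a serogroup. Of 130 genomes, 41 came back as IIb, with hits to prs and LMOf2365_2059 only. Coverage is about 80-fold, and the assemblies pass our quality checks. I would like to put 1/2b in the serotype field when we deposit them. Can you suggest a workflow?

Assign serotype from the relatedness of these genomes before you deposit them. Your pipeline reads the same five markers as the bench PCR and inherits its blind spot. Serotype 4b strains of ST782 lack LMOf2365_1900, while some 1/2a strains have lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and both are called IIb even from a perfect assembly. Deeper coverage or a confirmatory gel would change nothing.

Run core-genome multilocus sequence typing on the 41 assemblies together with references of known serotype, and see where each clusters. True 1/2b lies in lineage I, so a lineage II genome points toward 1/2a. Lineage I placement alone is insufficient, because ST782 belongs there too. Identify the clone.

Where cluster and serogroup disagree, prefer the cluster, and inspect the marker's flanking genes to distinguish real loss from an assembly gap. Send cultures with no close serotyped relative for full O and H serology.

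Deposit the marker profile, serotype and supporting method separately, describing unresolved genomes as "in silico PCR profile IIb, serotype unconfirmed."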